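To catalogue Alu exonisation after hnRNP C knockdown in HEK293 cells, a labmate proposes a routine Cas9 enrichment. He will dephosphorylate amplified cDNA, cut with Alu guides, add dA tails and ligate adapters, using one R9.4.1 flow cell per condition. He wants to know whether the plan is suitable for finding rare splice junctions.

As written, this will tie up most pores with adapter and leave rare junctions undersampled. Blocking 3′ ends prevents nearly all of that occupancy. Ahead of dephosphorylation, he should incubate the cDNA with terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ (37 °C, two hours), heat-inactivate and bead-purify.

Following cleavage, he should add thermolabile protease (56 °C for 10 minutes, then 70 °C for 15) for roughly four times the yield. The two changes lift early output about fortyfold. I recommend proceeding with both included.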